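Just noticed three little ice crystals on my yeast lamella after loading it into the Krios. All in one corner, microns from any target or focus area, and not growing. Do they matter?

No, go ahead and collect. A few small crystals that aren't growing are ordinary frost from transfer or loading. They sit on the surface and don't affect vitrification of the yeast underneath.

The only thing to check is that they stay out of view as you tilt. At 60°, distances perpendicular to the tilt axis appear halved, and a tall crystal can project over its surroundings. Small ones several microns away should clear comfortably, and a low magnification image at each tilt extreme will settle it for your nearest target and focus area.

Leave the grid loaded, since extra handling is likely to add more frost.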